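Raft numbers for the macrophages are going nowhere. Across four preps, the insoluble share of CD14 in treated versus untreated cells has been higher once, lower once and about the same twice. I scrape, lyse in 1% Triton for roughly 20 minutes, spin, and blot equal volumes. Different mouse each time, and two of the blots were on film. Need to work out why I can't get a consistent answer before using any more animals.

My best bet is that any treatment effect is smaller than the noise in my extraction and blotting. The suspects, likeliest first, are these:

- The extraction varies. Insolubility depends on temperature, time and detergent-to-protein ratio, and I'm not controlling those tightly. I'll match cell numbers, use about 0.5 ml of ice-cold 1% Triton per 5 million cells, time exactly 30 minutes on ice, and spin at 16,000 g for 20 minutes at 4 °C, handling each pair together.
- The blots aren't quantitative. Film saturates easily, and equal volumes only work if the fractions represent equal numbers of cells. I'll dissolve the pellet in SDS buffer to the supernatant's volume, shear the DNA, image digitally and calculate pellet over pellet plus supernatant.
- The mice differ. I'll split each animal's cells between treated and untreated, and analyse the paired differences.
- Treatment changes total CD14 through expression or shedding, so I need an input lane too.

The quickest check needs no animals. I'll rerun any leftover samples together with a twofold dilution series, and if the preps now agree, the blotting was at fault. Then I'll extract three or four identical dishes of RAW 264.7 cells or spare macrophages in parallel. If those scatter as much as my four preps did, the handling is the problem.

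I'll probe for flotillin and transferrin receptor as insoluble and soluble controls, and include a dish given 10 mM methyl-beta-cyclodextrin for 30 minutes without serum to show that I can detect a shift. If the pellets stay erratic, I'll switch to sucrose flotation, which separates rafts from cytoskeleton and debris.

Once replicates agree, their scatter will help me set the number of mice, and freezing bone marrow would give me several runs from each. If the control shifts and treatment still doesn't, I'll check whether CD14 is nearly all insoluble, since even weakly associated protein can pellet in the cold. If so, I'll use spare untreated cells to find a temperature where it just begins to dissolve (trying around 20 °C first, though macrophages may differ) and compare there in a controlled block. If that also shows nothing, I'll accept that there is no sizeable effect on CD14 insolubility.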